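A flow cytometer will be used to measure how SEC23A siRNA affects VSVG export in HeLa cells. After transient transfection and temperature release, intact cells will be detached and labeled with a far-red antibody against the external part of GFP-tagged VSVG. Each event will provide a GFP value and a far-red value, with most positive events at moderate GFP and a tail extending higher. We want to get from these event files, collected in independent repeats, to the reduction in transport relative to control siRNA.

Each event is one cell with its own cargo load, so its transport is R = far-red ÷ GFP after subtracting each background. A mean over the GFP-positive gate weights every event equally. Each expression range thus contributes in proportion to its event count, and the tail contributes little.

That is harmless if the knockdown acts evenly. However, SEC23A depletion impairs VSVG transport more in bright HeLa cells. Rough expectations, from limited evidence, are nearly a third against about a tenth, so measure the sizes on your cytometer. A whole-gate mean will lean toward the smaller loss.

The solution is to compare at matched GFP. Retain healthy, single, GFP-positive cells, including the tail and far-red-negative events, with detectors and staining unsaturated. Draw adjacent GFP gates before comparing treatments and copy them to every sample. In each gate and repeat, calculate 1 − (knockdown mean R ÷ control mean R). Confirm similar GFP within gates, move the boundaries as a check, and acquire more events if the tail is sparse.

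Report each gate separately unless the loss proves flat.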